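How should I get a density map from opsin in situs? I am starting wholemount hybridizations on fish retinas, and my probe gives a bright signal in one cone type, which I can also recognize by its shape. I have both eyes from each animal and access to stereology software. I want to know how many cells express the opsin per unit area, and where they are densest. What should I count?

Most people would start by counting the glowing cells. Unfortunately, a bright signal says nothing about cones that came off during processing, which is the suspected reason hybridized wholemounts can give low densities and misplaced peaks.

Hybridize just one eye, and confirm across the retina that your label and cone type coincide. Then count that type by shape in the other retina, fixed but never hybridized, and divide by counting-frame area. Build your map from those values. The shortfall is poorly characterized across species, so compare matching regions of the two eyes to gauge yours.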